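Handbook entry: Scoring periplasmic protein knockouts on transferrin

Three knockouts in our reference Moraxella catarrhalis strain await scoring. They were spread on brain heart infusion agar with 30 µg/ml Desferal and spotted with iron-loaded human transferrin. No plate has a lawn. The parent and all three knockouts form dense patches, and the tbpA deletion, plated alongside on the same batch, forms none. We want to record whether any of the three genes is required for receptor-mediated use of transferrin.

Patches arise because Desferal withholds the iron in the agar, leaving cells to grow where the spotted protein supplies it. When the chelator is only just strong enough to stop a lawn, cells can grow at a transferrin spot without the receptor, probably on released iron. An essential gene can then look dispensable. The sign of this is growth of a receptor-null strain.

Here the tbpA deletion formed no patch on the same agar. Growth on these plates therefore needs the receptor, and the ordinary reading holds. Keep the Desferal at 30 µg/ml and finish the scoring as usual.

1. Grow each strain to log phase and dilute to OD600 0.05, so that the inocula match. Skip iron starvation, which is unnecessary and lowers growth.
2. Spread 100 µl per plate, using the same agar recipe, because the useful chelator range can change with the medium.
3. Spot 5 µl of 50 mg/ml iron-loaded human transferrin directly onto the agar. Keep this dose, since it is the one at which the control is known to fail.
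4. Add spots of buffer and non-host transferrin. These reveal iron in the diluent and growth that is not specific to the host protein.
5. Carry the parent and the tbpA deletion through every run, so that each batch has its own positive and negative references.
6. Resuspend each patch in 1 ml of buffered saline and read OD600. Use five or six replicates, because modest differences are hard to judge by eye.
7. Record the readings beside those of the parent, with the strain background, medium and Desferal concentration, since the conclusion belongs to those conditions.

Enter all three genes as individually dispensable for receptor-mediated growth under these conditions. A smaller supporting role remains possible, but the question of whether they are required has been answered.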